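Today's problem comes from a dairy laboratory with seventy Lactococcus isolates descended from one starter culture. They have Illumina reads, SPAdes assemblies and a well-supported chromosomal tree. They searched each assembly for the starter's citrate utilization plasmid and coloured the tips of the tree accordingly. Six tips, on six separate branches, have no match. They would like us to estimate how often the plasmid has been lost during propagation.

Each of those tips is about to become an evolutionary event, so ask who lost the plasmid. Was it the bacterium or the software? SPAdes can erase a complete plasmid from its contigs and its graph while the reads still contain it. On a tree, each such error can look like an independent loss, and a few could account for most of your rate.

So we fit nothing until we have opened those six read sets. Map each against the plasmid plus its own assembly. Work out the fraction of the plasmid covered, and divide its median depth by the chromosome's. Compare these with known carriers and plasmid-free controls. If nearly the whole plasmid is covered at a carrier's depth, recolour the tip. If only insertion sequences are covered, don't. Try rebuilding it with plasmidSPAdes, remembering that this can fail for real plasmids, and send doubtful extracts for PCR.

Now estimate the rate, counting as negative only tips whose reads are deep enough and lack plasmid-specific coverage. Even those might have lost it while being prepared for sequencing.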